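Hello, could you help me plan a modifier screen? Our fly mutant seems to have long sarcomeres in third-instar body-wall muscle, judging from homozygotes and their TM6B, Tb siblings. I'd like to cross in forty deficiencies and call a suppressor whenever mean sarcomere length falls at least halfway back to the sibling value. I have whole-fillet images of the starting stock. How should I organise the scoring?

Rebuild your baseline first. Tubby shortens sarcomeres, so those siblings could exaggerate or even create your phenotype. Sarcomeres also lengthen as third instars grow, so your rule could call any growth-stunting deficiency a suppressor.

1. Obtain a non-Tubby control of the same background, and select larvae of similar size.
2. Run a pilot on relaxed, uniformly pinned VL3, graphing sarcomere length against whole-fibre length for each genotype. Reports of this dependence are mixed, so see how strong yours is.
3. Lock in a fibre-length window where the genotypes overlap, for instance 400–500 µm. This is your main protection against false hits.
4. Calculate the halfway threshold from per-larva means inside that window, provided the phenotype persists.
5. Score every deficiency likewise, dissecting spares and logging exclusions. Recollect lines that barely overlap.
6. Check candidates with `sarcomere_length ~ genotype + fibre_length + batch`, and test for unequal slopes. If a line hypercontracts, report its unrestricted result and body mass too.

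Finally, measure crawling and stain myosin in your hits. Weak contraction can lengthen sarcomeres, so a suppressor might simply restore activity, and the A-band may change as well.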